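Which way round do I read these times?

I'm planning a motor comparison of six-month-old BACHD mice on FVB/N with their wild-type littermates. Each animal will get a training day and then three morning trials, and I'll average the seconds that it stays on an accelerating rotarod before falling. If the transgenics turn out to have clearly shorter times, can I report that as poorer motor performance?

Yes. Falling sooner from the rod means poorer performance, as it usually does.

The times that need special care in this model come from pole descent and beam crossing. On those tasks, the clock stops when the mouse reaches a goal, and impaired BACHD mice can get there before healthy littermates. Results differ between labs, so anyone using those tasks should check the direction for their own model, age and apparatus, alongside errors and rotarod performance.

Your clock measures how long the mouse stays on a turning rod, so there is no trip to finish early. Whether the quick pole and beam finishes come from poor control, a hurry to reach safety or something else, rotarod latency keeps its ordinary direction. Even the mutants that win on the pole fall earlier from the rod.

Average the three trials for each mouse, compare genotypes with the animal as the unit of analysis, and report a reliably shorter latency as a rotarod deficit.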